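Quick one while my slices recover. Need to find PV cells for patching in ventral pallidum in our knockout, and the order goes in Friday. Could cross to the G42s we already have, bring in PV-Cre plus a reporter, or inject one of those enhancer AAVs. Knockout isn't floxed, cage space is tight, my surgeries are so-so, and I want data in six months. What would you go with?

I'd bring in a line, but make it Pvalb-tdTomato if live animals are available by Friday. It needs just one allele and no surgery. Cross it to your knockout, then cross the labeled heterozygotes back. One pup in four will be a labeled knockout if your nulls breed, or one in eight with heterozygous partners, which also gives wild-type littermates. Expect five to six months including shipping, so cryorecovery would miss your deadline.

Of your three, I'd choose PV-Cre with Ai14. Cross each to the knockout separately and intercross the offspring, bringing Cre through the mother to limit germline recombination. The timing is similar, but only one pup in sixteen is a labeled knockout, which is hard on cage space.

I wouldn't commit to G42 unchecked. It labels a subset of fast-spiking PV cells in neocortex, but can mark a different type elsewhere: in piriform cortex its cells are sparse, high-resistance and adapting. I don't know whether that holds in ventral pallidum, but as a Gad1 transgene it is likely to miss the glutamatergic PV cells there. Do stain a spare one this week for PV, with substance P to outline the region, and be wary if green cells are much sparser than PV cells or sit apart from them. Good overlap would make it your fastest cross, but patch a few first to check their firing, with green neocortical cells as a control for slice health.

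PV enhancer AAVs were mostly validated in cortex, and this is a deep target, so keep them as the fallback if breeding stalls. Whichever you use, check the label against PV staining in both genotypes, since the knockout could change PV expression itself.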